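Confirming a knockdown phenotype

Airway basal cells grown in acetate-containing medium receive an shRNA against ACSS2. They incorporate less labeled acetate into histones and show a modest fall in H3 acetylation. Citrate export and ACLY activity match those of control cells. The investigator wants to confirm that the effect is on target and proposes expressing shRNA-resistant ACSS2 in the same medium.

The proposed add-back is appropriate. ACSS2 and acetate become an unreliable rescue when they must stand in for blocked citrate export or cleavage, because acetyl-CoA from one source may not serve the functions of the other. Here the depleted enzyme is ACSS2 itself, so the construct restores the original route. Express it at roughly endogenous levels, include empty-vector and catalytically inactive controls, and repeat the labeling and histone blot. Recovery with the active enzyme alone supports an on-target effect.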